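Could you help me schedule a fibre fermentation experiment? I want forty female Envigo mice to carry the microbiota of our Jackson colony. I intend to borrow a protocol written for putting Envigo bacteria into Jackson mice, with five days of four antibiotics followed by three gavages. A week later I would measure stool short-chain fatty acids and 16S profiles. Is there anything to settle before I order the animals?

Most people would simply swap donor and recipient, but that swap can defeat the protocol. Envigo microbiota establishes in Jackson mice within a week. Jackson microbiota gavaged into Envigo mice stays negligible through four weeks while the native community rebounds, and caecal contents fail just as faeces do. You would be crediting Jackson bacteria with Envigo fermentation.

Test your direction before buying the cohort.

1. Choose the method and housing you would really use. You can try pairing each depleted recipient with an untreated, age-matched Jackson female, but don't count on it, because direction can matter more than method.
2. Follow a few recipients for four weeks, including your day-seven measurement.
3. Sequence their stool alongside stool from untreated mice of both colonies.
4. Identify the 16S variants specific to each colony, and see whether Jackson variants establish or Envigo ones return. Total load cannot answer this, as it recovers without any transfer.

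Order the forty only if the pilot shows the Jackson community taking hold.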